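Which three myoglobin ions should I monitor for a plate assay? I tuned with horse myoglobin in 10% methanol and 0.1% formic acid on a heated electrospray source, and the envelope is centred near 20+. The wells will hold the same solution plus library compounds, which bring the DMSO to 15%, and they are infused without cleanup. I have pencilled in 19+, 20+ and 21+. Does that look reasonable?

Your wells contain 15% DMSO, and your tuning solution had none. Low volatility does not guarantee supercharging: this much DMSO can remove two or three charges, even from acid-unfolded myoglobin. Multiplying 20 by 0.85–0.9 suggests 16+ to 18+ or 17+ to 19+. Not every lab sees this drop, so infuse myoglobin in the exact well solvent with your final source settings and record the whole envelope. Keep the three adjacent states with the largest summed intensity, and convert them with m/z = M/z + 1.007, using the heme-free mass.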